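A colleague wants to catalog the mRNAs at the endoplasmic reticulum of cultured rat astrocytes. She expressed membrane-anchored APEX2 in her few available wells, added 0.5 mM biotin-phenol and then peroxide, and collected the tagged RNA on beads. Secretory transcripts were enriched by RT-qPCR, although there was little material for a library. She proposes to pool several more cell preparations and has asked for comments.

Try labeling with 5 mM biotin-aniline before preparing more astrocytes. Pooling would spend scarce cells to compensate for a probe concentration that was inherited from proteomics and holds RNA recovery down. Both the compound and the dose should change, because biotin-phenol at 5 mM brings in considerably more distant RNA. Concentrated biotin-aniline improves capture with no apparent spatial penalty and little toxicity of its own.

She should load it for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds, and rinse three times in 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extraction follows immediately, then DNase treatment and streptavidin capture.

Support for this advice is confined to HEK293T cells, so her first wells should compare 0.5 with 5 mM biotin-aniline. The higher dose passes if RT-qPCR shows a greater fraction of a secretory mRNA recovered, with no fall in its ratio to a nuclear transcript's recovery. A probe-only well will check tolerance. For sequencing, she also needs a cytosolic enzyme reference labeled in the same way.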